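Skimming a fractionation blot, I'd have called the gene regulator YAP1 mostly soluble, especially with the histones sitting properly in the nuclear fraction. I'd have been misled. YAP1 binds chromatin loosely and comes away during lysis and washing, which histones withstand.

My reading on ribosomes contains the same trap. A small RNA can dissociate as cells are opened and their contents centrifuged, then appear free beside an immaculate ribosome profile. Survival of the tough component says little about its delicate companion.

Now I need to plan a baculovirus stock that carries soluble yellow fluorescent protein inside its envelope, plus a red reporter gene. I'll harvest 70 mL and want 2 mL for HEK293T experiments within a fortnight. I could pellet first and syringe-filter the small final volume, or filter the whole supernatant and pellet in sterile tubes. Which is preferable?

Again I have a secure component and an insecure one sharing a separation. The packaged genome should endure, as histones and ribosomes do, while yellow protein may escape like YAP1 or the RNA. Plenty of red cells with little yellow would then tempt me to blame cargo expression. Crosslinking solves those other problems, but I need working particles.

The choice rests on a fact about baculovirus: filtering the concentrate can drastically lower protein delivery at almost no cost in titre, probably by disrupting the envelope. Early filtration may not be lossless, but yields stocks that deliver well.

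I'll take the second route, passing clarified supernatant through 0.45 µm PVDF and pelleting at 80,000 × g for 90 minutes. After gentle, aseptic resuspension, I'll aliquot without another filter, culture a sample, and assess yellow signal in cells at 4–8 hours.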